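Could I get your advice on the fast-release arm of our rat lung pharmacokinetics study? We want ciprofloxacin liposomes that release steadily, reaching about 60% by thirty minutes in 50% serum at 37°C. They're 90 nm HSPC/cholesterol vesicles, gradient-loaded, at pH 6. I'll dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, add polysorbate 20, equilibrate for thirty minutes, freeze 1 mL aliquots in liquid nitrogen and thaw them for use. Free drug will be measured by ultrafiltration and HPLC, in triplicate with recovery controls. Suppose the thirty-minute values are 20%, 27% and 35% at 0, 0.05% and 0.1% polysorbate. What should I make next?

The tempting move is to extend the line: about fifteen points per 0.1% polysorbate puts 60% near 0.27%. That works only if the surfactant is speeding release during the incubation, and a thirty-minute value also counts everything that was already free when the sample met the serum.

The assay itself worries me little. Ciprofloxacin binds serum proteins modestly, and your recovery controls should reveal losses to protein or filter. Thirty minutes is also a reasonable time for polysorbate to partition into the outer leaflet. HSPC/cholesterol is a tight membrane at 37°C, but that explains the slow baseline without ruling out a useful surfactant effect.

The freezing step is harder to dismiss. Gradient loading leaves ciprofloxacin highly concentrated inside the vesicles, and freezing can dehydrate them and nucleate drug crystals that persist after thawing. That drug must dissolve before it can cross the bilayer, which slows release. Meanwhile, ice stresses membranes already weakened by surfactant, and external sucrose may protect them only partly, so some vesicles can spill their contents. Your series could therefore reflect a growing free fraction at thaw, followed by equally slow release in every sample. More polysorbate might then reach 60% while giving the rats a bolus of free drug plus a slow depot, and their lung profiles would say little about faster liposomal release.

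I would next make an unfrozen series at 0, 0.1, 0.2 and 0.4% polysorbate, prepared fresh from refrigerated stock with the same drug and sucrose concentrations. Measure free drug before adding serum and at 0, 10, 20, 30 and 60 minutes, running your frozen 0.1% sample alongside for comparison. Choose the formulation that starts low and climbs towards 60%, since surfactant can cause an initial leak even without freezing. I am fairly confident that freezing works against your goal, though much less sure that polysorbate alone will get you all the way there.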